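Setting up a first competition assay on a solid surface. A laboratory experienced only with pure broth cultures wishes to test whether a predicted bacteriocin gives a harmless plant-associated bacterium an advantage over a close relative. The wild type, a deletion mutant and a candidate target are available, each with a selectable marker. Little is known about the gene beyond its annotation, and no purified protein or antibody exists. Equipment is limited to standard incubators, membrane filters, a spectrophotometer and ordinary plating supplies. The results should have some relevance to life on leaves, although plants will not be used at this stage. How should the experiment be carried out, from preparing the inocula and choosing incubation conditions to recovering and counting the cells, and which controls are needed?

Compete wild type and mutant separately against the target on filters.

1. Wash late-log cultures, adjust to OD600 0.5, and mix producer and target 1:1 and 10:1. Plate for starting counts.
2. Spot 10 µL onto 0.2 µm filters on antibiotic-free minimal agar with 0.2% glucose or sucrose, approximating leaf sugars. Incubate at 22 to 25°C.
3. Drying, as on leaves, may release bacteriocin trapped inside cells. At 16 hours, seal extra filters of both mixtures, off the agar, above saturated MgCl₂ for four hours, then regrow on fresh agar until hour 48.
4. At 6, 24 and 48 hours, vortex separate filters in 1 mL buffer and plate dilutions on each selective medium.
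5. Compare changes in log ratio across at least three independent days.

Include each strain alone to check growth and marker selectivity, and eventually a complemented mutant. Fewer targets with wild type than with identically treated mutant indicates antagonism. If there is no difference, try other relatives and brief UV induction, though induction doesn't guarantee release.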